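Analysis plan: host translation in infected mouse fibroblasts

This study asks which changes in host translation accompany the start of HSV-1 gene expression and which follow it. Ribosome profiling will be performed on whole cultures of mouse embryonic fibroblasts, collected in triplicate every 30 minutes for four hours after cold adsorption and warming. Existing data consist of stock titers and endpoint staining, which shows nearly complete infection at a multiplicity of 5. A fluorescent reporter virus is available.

Ordering these changes requires cultures whose cells are at similar stages. Neither complete infection nor simultaneous entry ensures this, because much of the variability in onset appears to be intranuclear. The principal measure will therefore be rapid warming to 39°C, maintained until lysis, after one hour of binding at 4°C and one cold wash. As a secondary measure, the multiplicity will be about 20, to draw median onset nearer to the earliest onset.

These conditions rest chiefly on a heat-responsive reporter in Vero cells and will be validated at 37°C and 39°C. A few hundred nuclei per well will be imaged at ten-minute intervals. Onset will be defined as the point where a quadratic fitted to a cell's initial rise meets its baseline. Interquartile ranges will be compared across replicate wells, and any narrowing confirmed with a native viral gene. Without narrowing, profiling will proceed at 37°C with coarser claims about order.

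Each infected sample will be contrasted with a mock matched for time and temperature. No improvement in late gene synchrony will be assumed.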